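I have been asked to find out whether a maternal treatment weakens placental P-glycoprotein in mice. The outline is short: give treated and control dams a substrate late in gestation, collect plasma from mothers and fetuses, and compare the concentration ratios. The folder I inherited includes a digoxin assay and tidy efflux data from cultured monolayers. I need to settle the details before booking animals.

This barrier has two syncytial layers, coupled by gap junctions, with the transporter between them. Those monolayers lack that arrangement. Digoxin is narrow and crosses membranes slowly, so it probably travels through the junctions, and I could miss even complete inhibition.

I'll infuse paclitaxel to steady state, since it is wider and lipophilic. It also binds plasma proteins heavily, so I need equilibrium dialysis for every group. My endpoint will be fetal concentration times fetal unbound fraction, divided by the equivalent maternal product. The bypass is unproven, so I'll confirm sensitivity with knockouts.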